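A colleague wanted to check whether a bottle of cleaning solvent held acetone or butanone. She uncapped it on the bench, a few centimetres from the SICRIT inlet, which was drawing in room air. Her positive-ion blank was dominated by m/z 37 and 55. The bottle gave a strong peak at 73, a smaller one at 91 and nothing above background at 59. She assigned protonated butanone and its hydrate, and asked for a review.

Her reading is sound. Small ketones can lose nearly all their MH⁺ when this source receives very dry gas, because an m/z 29 reagent ion, probably N₂H⁺, protonates them energetically enough to break them apart. Here the inlet was drawing room air, and the water clusters in her blank confirm gentle, humid chemistry. The peak at 73 can be read as MH⁺ and 91 as its hydrate in the usual way. Of the two candidates, the spectrum fits butanone, and she can go ahead without changing the setup.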